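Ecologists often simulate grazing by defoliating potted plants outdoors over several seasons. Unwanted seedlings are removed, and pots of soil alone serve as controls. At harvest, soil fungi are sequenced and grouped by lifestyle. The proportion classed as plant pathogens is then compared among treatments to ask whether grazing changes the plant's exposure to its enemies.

Check the hosts of the taxa driving any difference, and repeat the analysis without those taxa, before proposing a mechanism. Find them by ranking each taxon's change in mean proportion. A single parasite of an unnoticed plant, such as moss, can move the entire pathogen total. Moss outlasts seedling removal, and a fungus missing from soil-only controls may simply depend on conditions beneath the canopy. Present both estimates. If the effect vanishes, attribute it to the excluded taxa, whose hosts determine whether it concerns the study plant.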